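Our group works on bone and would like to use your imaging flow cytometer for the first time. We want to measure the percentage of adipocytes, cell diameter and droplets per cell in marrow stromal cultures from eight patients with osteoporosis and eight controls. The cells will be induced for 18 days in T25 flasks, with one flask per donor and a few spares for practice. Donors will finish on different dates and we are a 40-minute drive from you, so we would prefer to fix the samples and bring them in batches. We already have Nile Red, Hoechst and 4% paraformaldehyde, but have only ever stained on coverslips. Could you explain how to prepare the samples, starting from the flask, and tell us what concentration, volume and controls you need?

Detach the cells, fix them in suspension and stain each batch on the day you visit. The main trap is that cultured adipocytes can float or pellet, so discarding either fraction could skew your percentage and diameters.

Rinse each flask gently with PBS and add 1.5 mL of TrypLE or trypsin for 5–10 minutes at 37°C. If practice cultures lift as sheets, pretreat with 1 mg/mL collagenase I in HBSS with calcium for 20–30 minutes. Add medium containing serum, disperse with a wide-bore tip and check that the flask is clear. Spin at 200 g for 5 minutes, then withdraw only the middle liquid, keeping both the pellet and the top layer, even if it looks empty. Do this at every wash.

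Wash once in PBS, add an equal volume of your 4% paraformaldehyde and fix for 20 minutes at room temperature. Wash twice in PBS with 0.5% BSA and 2 mM EDTA, then store and transport at 4°C. Avoid freezing, alcohols and detergents, which disrupt droplets. Aim to run samples within a week, with similar storage times for patients and controls and both groups in each batch.

Stain with about 0.1 µg/mL Nile Red and 1 µg/mL Hoechst for 15–20 minutes in the dark, wash and pass through a 100 µm strainer. Bring each donor in 50 µL in a 1.5 mL tube, ideally at 10–20 million cells/mL. A T25 may yield less, which just slows acquisition. Mix immediately before loading, and aim for 10,000 nucleated single cells, using Hoechst to exclude free droplets.

Please bring unstained, Nile Red-only and Hoechst-only induced cells, plus double-stained uninduced cells to set the adipocyte gate. Your spares can supply these, so leave one uninduced.

Book a practice run before the first donor finishes, to check dye levels, magnification and storage. Include an unspun aliquot to see whether washing changes the adipocyte percentage or diameters. Also photograph every flask before harvesting, which reveals selective losses and gives you backup measurements if crowded droplets prove hard to count.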